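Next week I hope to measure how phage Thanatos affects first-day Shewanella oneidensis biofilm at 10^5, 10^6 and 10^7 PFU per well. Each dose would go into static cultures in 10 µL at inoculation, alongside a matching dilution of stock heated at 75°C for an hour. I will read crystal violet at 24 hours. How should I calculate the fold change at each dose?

Include wells receiving 10 µL of plain medium, and divide both your live and heated means by theirs after blank subtraction. Heated Thanatos stock may increase biomass on its own, so as a denominator it could erase a real rise or deepen an apparent drop. Experience differs between labs, so check your material at each dose in three independent runs, reporting both ratios. Where heated/medium holds close to one, either denominator is acceptable. Elsewhere, add live/heated to your table, but draw the dose curve from live/medium.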